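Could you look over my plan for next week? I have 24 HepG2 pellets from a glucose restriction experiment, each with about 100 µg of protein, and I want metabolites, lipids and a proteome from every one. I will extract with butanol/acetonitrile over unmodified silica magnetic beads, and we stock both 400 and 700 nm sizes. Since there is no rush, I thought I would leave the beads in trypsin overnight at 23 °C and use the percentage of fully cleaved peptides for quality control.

That plan could pass your quality check while costing you a fifth or more of your protein identifications. The fully cleaved percentage covers recovered peptides alone, so it can be highest in the digest that finds the fewest proteins. The change that matters most is to use heat-stable rapid trypsin at 60 °C.

1. Add 420 µL of cold 3:1 n-butanol:acetonitrile to each pellet, followed by 80 µL of aqueous suspension containing 1 mg of beads. Either size works for protein, but 400 nm tends to give more metabolite features.
2. Sonicate cold for five minutes and leave on ice for five more. Place the tubes on a magnet and save the liquid for metabolites and lipids.
3. Take up the beads in 100 µL of rapid digestion buffer containing 5 mM TCEP and 20 mM chloroacetamide.
4. Add 10 µg of rapid trypsin and mix at 1,000 rpm for 40 minutes at 60 °C. If enzyme is scarce, 4 µg for 60 minutes should do nearly as well. Expect no gain from going to 90 minutes, and do not assume ordinary trypsin can stand in.
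5. Transfer the supernatant, add 50 µL of 2.5% trifluoroacetic acid, and desalt.

Before committing your 24 pellets, put spare cells through both digests, using about four replicates each with the same protein input. Rank them on protein and peptide identifications, sequence coverage and quantitative reproducibility, and look at missed cleavages last.

That pilot is worthwhile because the evidence is slim. Heat may open up the aggregates, but this is unproven, and the advantage belongs to the enzyme, dose, buffer and temperature together. It does not show that a long incubation is harmful in itself. If you are tempted by an overnight digest at 37 °C, include it as a third condition before relying on it.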